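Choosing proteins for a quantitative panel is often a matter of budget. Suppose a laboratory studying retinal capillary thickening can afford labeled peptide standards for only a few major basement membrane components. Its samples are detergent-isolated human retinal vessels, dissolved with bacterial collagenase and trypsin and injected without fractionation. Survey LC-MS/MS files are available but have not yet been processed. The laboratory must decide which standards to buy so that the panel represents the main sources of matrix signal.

The purchase depends on ranking the components correctly, and collagen IV should have a place in the budget from the outset. A planner might exclude it on the grounds that collagenase turns its helix into fragments invisible to a tryptic search. In a complete digest, however, it typically supplies on the order of a sixth of matrix peak area. Treating it as comparable to nidogen 1 underestimates it about fourfold.

The probable explanation is that its NC1 domains survive collagenase and then give abundant tryptic peptides. This mechanism is untested and the expected share has a small evidence base, so the order should be settled from the laboratory's own files.

First, establish that the collagenase supernatant was retained and that centrifugation and microscopy showed no residue after trypsin. The expectation depends on analyzing all the material.

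Second, search with trypsin specificity and sum peptide areas for each protein. Do not rank by coverage or spectral counts, which can undervalue a protein represented by a few intense peptides.

Third, exclude cellular contaminants and compute share = 100 × protein area / total matrix area. Add chains into family totals while retaining the separate values.

Fourth, check the profile. Collagen IV should be prominent, though not necessarily first, with α1 about double α2. Laminin α5, β2 and γ1 should be broadly alike. Judge both patterns against replicate variation, and investigate solubilization and NC1 signals if collagen IV is low.

Fifth, select the leading families. Laminins and collagen IV are likely choices, followed by perlecan and tubulointerstitial nephritis antigen as funds allow.

Finally, choose strong, reproducible peptides unique to each chain. For collagen IV α1 and α2, look in the NC1 domains, because a standard is useless if collagenase has destroyed its native counterpart. Calibrate the finished assay separately, since survey shares are not absolute amounts.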